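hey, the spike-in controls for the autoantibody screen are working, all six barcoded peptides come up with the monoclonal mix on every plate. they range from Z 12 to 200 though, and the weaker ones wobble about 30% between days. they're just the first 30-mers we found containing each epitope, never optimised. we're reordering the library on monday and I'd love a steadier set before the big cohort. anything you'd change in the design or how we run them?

Your controls sound healthy, and 30% wobble in the weaker Z scores is unsurprising. I'd keep all six for continuity and make these changes:

1. Order each with three to five DNA encodings and use the median. That reduces counting noise and barcode quirks, and is the surest design improvement.
2. For the weak ones, add five to ten versions with the epitope at different positions and with native or Ala/Gly/Ser/Thr flanks. Avoid adding a lone cysteine, which tends to lower enrichment even outside the epitope. Context can change the signal severalfold either way, so pick the steadiest in a pilot over three days.
3. Track input-normalised log enrichment alongside Z, which also moves with the background spread. Try this on your existing runs before Monday. If enrichment is steady, the wobble is mostly scoring. If the weak controls have under about 100 reads, you need more depth or representation.
4. Make one batch of monoclonal mix for the whole cohort, in single-use aliquots with carrier protein. Titrate the weak antibodies upward first, and keep bead amounts, incubation times and washes fixed.
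5. Run duplicate control wells, beads-only wells and a pooled reference serum on every plate.

Keep one or two controls deliberately modest, because a saturated Z of 200 can look fine on a plate that is losing weak hits. Run the old and new libraries side by side once, then set acceptance limits from the new one.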